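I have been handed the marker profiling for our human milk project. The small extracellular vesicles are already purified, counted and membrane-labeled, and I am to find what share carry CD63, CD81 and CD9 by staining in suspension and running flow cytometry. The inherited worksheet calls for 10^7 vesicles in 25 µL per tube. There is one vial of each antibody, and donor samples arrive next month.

I like how little antibody this uses, but I have no evidence that it labels everything. With melanoma vesicles, a reaction this small can yield only a quarter or so of the CD63 percentage obtainable in 100 µL. I don't know whether milk vesicles behave that way. Healthy CD81 and CD9 signals won't tell me, since they can be indifferent to volume. Nor will a failed attempt to boost CD63 by doubling its concentration.

So I need pooled material and a separate test for each antibody. I'll compare the two volumes first, holding vesicle number and concentration constant, with CD63 at 10 µg/mL. Next I'll cover 2.5–20 µg/mL and inputs down to 2.5 × 10^6, pairing every dose with its isotype. I want the least expensive tube whose percentage positive gains nothing from more antibody, more liquid or fewer vesicles. Brightness won't decide it.

If CD63 needs 100 µL, that costs 1,000 ng per tube. I could try 2.5 × 10^6 vesicles in 25 µL for 250 ng, but I'll adopt that only if it matches the larger reaction.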